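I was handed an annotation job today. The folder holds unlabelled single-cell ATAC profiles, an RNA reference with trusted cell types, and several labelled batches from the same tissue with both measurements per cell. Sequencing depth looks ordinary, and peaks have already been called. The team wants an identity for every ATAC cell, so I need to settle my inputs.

My instinct is to use peaks, since the paired batches free me from matching features. But at this depth most entries will be empty, and I probably gain more from pooling than from retaining enhancers. I'll build gene activity instead, counting over gene body plus 2 kb upstream, with matching normalization in paired and query cells. Labels will go from reference to paired RNA, then through gene activity to the query. The case for this is still slim, so I'll rotate the training batch and check balanced error against a peak-based run.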